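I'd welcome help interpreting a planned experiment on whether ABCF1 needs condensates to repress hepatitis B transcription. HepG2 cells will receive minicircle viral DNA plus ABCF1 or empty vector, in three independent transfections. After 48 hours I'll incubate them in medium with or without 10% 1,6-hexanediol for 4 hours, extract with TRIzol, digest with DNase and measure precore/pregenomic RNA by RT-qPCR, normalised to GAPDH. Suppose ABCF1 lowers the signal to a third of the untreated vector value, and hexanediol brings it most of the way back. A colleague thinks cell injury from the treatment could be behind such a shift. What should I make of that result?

It helps to recall where the hexanediol test comes from. It was developed on nuclear pores, purified protein assemblies and cells watched for seconds to minutes. It relies on weak hydrophobic contacts giving way before much else changes. Your readout needs something different: cells that stay intact and keep transcribing for hours, long enough to rebuild an RNA pool.

Your HepG2 cells are very unlikely to manage that. Ten percent hexanediol is about 0.85 M, a concentration that damages membranes, disrupts nuclear transport and inhibits kinases, including those needed for transcription. After four hours I would expect most cells to be dead, dying or detached. True rescue would require those cells to raise their viral RNA two- to threefold, so your colleague's concern is easily large enough to matter.

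Injury could also produce the apparent rescue through normalisation. You are measuring viral RNA relative to GAPDH in whatever material remains, and a relative shift of only about one to one and a half cycles would explain the result. Unequal RNA leakage or decay, or selective loss of cells, could supply that. As RNA yield collapses, any minicircle DNA surviving DNase also counts for more. Comparing against hexanediol-treated vector cells is necessary, but even convergence of the two treated groups could just mean that both are dying.

I would take the untreated comparison as evidence that ABCF1 lowers viral RNA, and the reversal as a probable toxicity artefact that cannot tell you whether condensates are required. Check viability, RNA integrity, raw GAPDH Ct and no-RT controls if you run it. A better test is to compare wild-type ABCF1 with a condensation-defective mutant that retains expression, nuclear localisation and DNA binding, then restore condensation with an unrelated disordered region. Keep hexanediol for imaging the foci after a few minutes at a few percent.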